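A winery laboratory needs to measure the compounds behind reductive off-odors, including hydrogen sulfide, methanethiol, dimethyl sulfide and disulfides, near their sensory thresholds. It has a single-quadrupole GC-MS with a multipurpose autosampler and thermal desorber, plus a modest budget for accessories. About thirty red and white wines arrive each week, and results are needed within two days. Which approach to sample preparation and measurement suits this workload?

I'd use static headspace GC-MS in SIM with a thick-film sulfur column, spending the budget on inlet cryofocusing and tray cooling. Thirty wines plus controls fit within two days.

Start with 10 mL of freshly opened, chilled wine in an argon-flushed 20 mL vial, incubate for 15 minutes at 40 °C and inject 1 mL. Use deuterated dimethyl sulfide as internal standard and fresh, matrix-matched calibrants. Brine dilution releases metal-bound forms, so omit it when measuring free compounds.

First confirm that you can quantify hydrogen sulfide and methanethiol at 1 to 2 µg/L. If not, gas detection tubes with sparging are a cheap option for hydrogen sulfide, while Carboxen/PDMS SPME improves sensitivity for the rest but can oxidize thiols. Sulfur chemiluminescence detection is the best eventual upgrade.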